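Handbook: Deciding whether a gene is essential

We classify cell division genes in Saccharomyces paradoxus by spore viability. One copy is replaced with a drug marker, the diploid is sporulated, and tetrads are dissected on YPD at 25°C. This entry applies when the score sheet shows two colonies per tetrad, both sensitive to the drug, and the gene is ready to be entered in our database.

1. Enter "not recovered on YPD at 25°C" for now, because death on one medium does not establish essentiality. In S. cerevisiae W303, hof1Δ spores die under these conditions, yet most grow at the same temperature on synthetic glucose medium.
2. Divide fresh tetrads from one sporulation among four conditions: YPD and synthetic complete glucose, each at 25°C and at a cooler setting. Cooling alone would leave the medium untested.
3. Supply every required supplement and omit the drug, so that wild-type sisters provide a control.
4. Allow roughly four to seven days, since sick colonies appear late. Score the marker under the conditions that supported growth.
5. For each condition, divide mutant colonies by wild-type colonies. Full recovery gives about one.
6. Maintain segregants under the best condition and freeze several promptly. If synthetic medium rescued them, a routine YPD patch could lose them again.

The precedent is a single gene in a single background, with no known mechanism, so step 2 must decide for your strain. Retain YPD wherever it works well.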